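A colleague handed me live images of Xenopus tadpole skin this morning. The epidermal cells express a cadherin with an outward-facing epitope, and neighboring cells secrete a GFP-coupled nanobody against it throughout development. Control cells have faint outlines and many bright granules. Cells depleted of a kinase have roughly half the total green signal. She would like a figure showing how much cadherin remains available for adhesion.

Those granules bother me. Nanobody has been entering with cadherin for days, and I cannot assume that it went dark inside. If stored label supplies most of the light, slower endocytosis could halve the total without costing the junctions any cadherin.

Before plotting anything, I will sum granule and outline fluorescence separately in controls and request an endosome marker. If the granules are internal and dominant, and depleted cells have fewer, I will suspect reduced uptake. Her figure then needs junctional measurements, checked against a direct endogenous cadherin tag.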